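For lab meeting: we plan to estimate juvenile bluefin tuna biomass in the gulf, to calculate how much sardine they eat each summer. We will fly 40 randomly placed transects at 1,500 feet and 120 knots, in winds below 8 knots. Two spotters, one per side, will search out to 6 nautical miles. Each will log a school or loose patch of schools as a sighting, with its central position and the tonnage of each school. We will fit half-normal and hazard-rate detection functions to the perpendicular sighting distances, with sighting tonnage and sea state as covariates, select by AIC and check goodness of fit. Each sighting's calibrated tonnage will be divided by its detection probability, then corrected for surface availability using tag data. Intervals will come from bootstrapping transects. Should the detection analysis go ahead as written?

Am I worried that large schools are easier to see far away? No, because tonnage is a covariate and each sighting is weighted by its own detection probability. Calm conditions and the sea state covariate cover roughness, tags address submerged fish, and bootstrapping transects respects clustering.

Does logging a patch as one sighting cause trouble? It does if the same schools would be grouped differently at different distances. These patches are loose, and each spotter covers one side, so a patch beneath the aircraft may become two records. Far away, one person sees it whole and may merge it with its neighbours.

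What would the model make of that? It would find many small sightings nearby and a few large ones far out, and infer that small, distant ones had been overlooked. It would then inflate biomass even if every school had been counted. The fit could look good, and the bootstrap would repeat the error.

Can I separate regrouping from real losses? Yes, because regrouping leaves the number of schools and their summed tonnage intact. With random transects, both should be about level across equal distance bands unless detection really changes.

So would I proceed as written? No, I would log each school's position and plot those two totals first. Where they are level, I would estimate density as tonnage divided by strip area, corrected for availability. If they fall, I would fit detection to individual schools. I am confident in that approach, though unsure how much regrouping will occur.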